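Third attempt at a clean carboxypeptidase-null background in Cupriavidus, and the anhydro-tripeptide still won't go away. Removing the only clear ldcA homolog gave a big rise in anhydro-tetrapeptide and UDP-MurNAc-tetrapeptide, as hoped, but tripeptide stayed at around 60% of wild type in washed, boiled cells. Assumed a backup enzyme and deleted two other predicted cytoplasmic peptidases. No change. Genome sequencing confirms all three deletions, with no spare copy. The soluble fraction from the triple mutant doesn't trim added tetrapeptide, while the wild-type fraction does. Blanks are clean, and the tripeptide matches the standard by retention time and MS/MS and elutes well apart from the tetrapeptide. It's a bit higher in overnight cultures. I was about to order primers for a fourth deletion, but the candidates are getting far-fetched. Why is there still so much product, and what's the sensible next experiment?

The remaining tripeptide is probably made in the wall, before recycling. Periplasmic L,D-carboxypeptidases and L,D-transpeptidases leave tripeptide stems in the sacculus, and lytic transglycosylases release them as anhydro-tripeptide with no need for LdcA. The rise overnight fits, since L,D activity often increases in stationary phase. Your inactive soluble fraction and accumulated precursors suggest that you already have the cytoplasmic null, so I'd hold off on the primers.

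Next, digest purified sacculi from wild type and the ldcA mutant with muramidase, using exponential and overnight cultures, and measure soluble pools from the same samples.

- Substantial tripeptide stems, including those in 3-3 crosslinks, that rise overnight would support a wall source. Even a modest share could sustain the pool.
- If the wall has almost none, assay the membrane fraction on both tetrapeptide and sacculi, because your soluble assay would miss an anchored or polymer-specific enzyme.

For a causal test, delete ampG in the mutant and analyze the medium as well. Continued release of anhydro-tripeptide species without import would place their origin outside the cytoplasm.

If you just need a background for testing candidate enzymes, use the single mutant in exponential phase and score the fall in anhydro-tetrapeptide and UDP-MurNAc-tetrapeptide. Eliminating tripeptide could take several periplasmic deletions, and you probably don't need to.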